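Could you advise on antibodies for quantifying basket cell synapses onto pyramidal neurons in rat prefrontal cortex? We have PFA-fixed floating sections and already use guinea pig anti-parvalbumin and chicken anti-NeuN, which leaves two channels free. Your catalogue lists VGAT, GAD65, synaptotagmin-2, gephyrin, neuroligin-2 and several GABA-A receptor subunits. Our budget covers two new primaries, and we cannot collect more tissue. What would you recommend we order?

I'd order rabbit anti-VGAT and mouse anti-GABA-A α1. VGAT distinguishes boutons from passing PV axons, and α1 confirms a postsynaptic partner. Count PV/VGAT boutons apposed to α1 around pyramidal-shaped, PV-negative NeuN somata. The PV-negative boutons also give you a rough estimate of CCK basket input.

Requiring gephyrin can miss real somatic synapses, especially small ones. Evidence is mixed, and this may not hold in rat prefrontal cortex, so check by comparing both markers if you can borrow some anti-gephyrin (clone mAb7a).

Two substitutions are worth considering:

- Choose neuroligin-2 over α1 if your tissue was heavily fixed or your manipulation could alter α1, checking that the hosts still differ.
- Consider synaptotagmin-2 over VGAT if PV expression itself may change, provided it is validated in rat cortex.

Since tissue is limited, titrate on two or three sections outside your region, with and without citrate retrieval (pH 6, 80 °C, 20 to 30 minutes). Use an anti-mouse secondary cross-adsorbed against rat.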